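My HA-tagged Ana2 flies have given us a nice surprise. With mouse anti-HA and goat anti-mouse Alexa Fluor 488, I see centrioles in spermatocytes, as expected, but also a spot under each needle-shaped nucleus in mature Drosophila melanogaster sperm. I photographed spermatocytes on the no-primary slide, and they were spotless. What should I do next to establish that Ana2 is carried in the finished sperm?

Go back to that control slide and photograph mature sperm. Most goat and donkey IgG secondaries produce your spot without a primary while sparing spermatocytes, so your pictures cannot vouch for it. Then repeat using an anti-mouse VHH nanobody or a secondary made in chicken. Experience with these is limited, so require a blank nuclear base in mature sperm given the new secondary alone, at unchanged settings. Mouse anti-HA is IgG too, so also stain untagged males fully. Believe the spot only if it appears solely in tagged sperm given primary.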